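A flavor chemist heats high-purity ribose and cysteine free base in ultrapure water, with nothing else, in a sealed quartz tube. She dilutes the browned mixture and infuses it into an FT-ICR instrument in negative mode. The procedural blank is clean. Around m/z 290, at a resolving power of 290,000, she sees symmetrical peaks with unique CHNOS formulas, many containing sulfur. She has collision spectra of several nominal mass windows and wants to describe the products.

**1. The usual approach assigns CHNOS formulas and keeps only losses that fit, which leaves it blind to other elements. When does that flaw matter?**

It matters when the sample could contain elements omitted from the search. Peak width is m/R, here 1 mDa, and closer compositions can merge into a symmetrical signal. In material such as soil organic matter, ions containing P, Cl or F may lie beneath a CHOS assignment. There, one matches measured mass differences against losses containing those elements and examines contradictions before filtering.

**2. Does it matter for this mixture?**

No. Ribose, cysteine free base and water supply only C, H, N, O and S. There is no phosphate buffer, hydrochloride salt or fluorinated reagent, and the blank shows no interfering background. Her search already covers every element the products can contain. She can use the ordinary assignments and subformula filter, since adding phosphorus and halogens would only add false candidates.

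**3. How should she proceed?**

She first recalibrates the spectra using CO₂ and H₂O losses and assigns precursors and fragments with CHNOS. She then subtracts each product m/z from each singly charged precursor m/z in the same window. She compares the differences with negative-mode reference losses of known formula and associated class, starting at ±0.2 mDa and adjusting to her standards.

She retains losses whose atoms fit within the precursor formula. Trying decoys and a few other tolerances shows how much matching is accidental.

Finally, she describes each precursor by the proportions of putative classes among its retained matches. Water and CO₂ losses count for little because so many compounds show them. She compares precursors of similar abundance, as stronger peaks tend to collect more matches. Her report can use the formulas as assigned, while noting that each may cover several isomers and that a matching loss establishes neither a structure nor which precursor produced the fragment.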